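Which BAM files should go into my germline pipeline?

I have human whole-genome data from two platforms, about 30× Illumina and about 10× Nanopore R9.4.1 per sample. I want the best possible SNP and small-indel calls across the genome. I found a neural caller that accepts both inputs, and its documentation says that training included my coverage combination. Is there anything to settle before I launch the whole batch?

What stands out is that your Illumina data are already sufficient, while your Nanopore data are both shallow and noisy. At those depths, use Illumina alone. Adding the long reads could roughly triple your error, with indels hit hardest.

Sparse R9.4.1 reads introduce poorly supported candidates and inconsistent alleles in homopolymers and short tandem repeats. A network can be misled by these despite having trained on your mixture. The benefit of long reads is confined to a small share of the genome and may not repay that cost.

Here is how to decide for any sample.

1. Measure each platform's aligned depth. Your baseline is the better single-platform callset, almost certainly Illumina in your case.
2. Choose provisionally by depth. Below about 15× Illumina, combine, since even 10× Nanopore helps. For an overall gain, 20× Illumina needs about 20× Nanopore, and 30× needs about 30×. At 50× Illumina, expect no gain.
3. Consider your targets. Above about 15× Illumina, prefer Illumina-only indels genome-wide, even when SNPs improve. Duplicated and poorly mappable regions are exceptions. With 30× of each, errors in segmental duplications can fall by about half, but do not count on that at 10×.
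4. Take a truth sample excluded from training and downsample it to your depths. Call Illumina alone, Nanopore alone and both together.
5. Score SNPs and indels separately, genome-wide and within homopolymers, tandem repeats and duplications.
6. Compute (1 − joint F1)/(1 − baseline F1), where F1 is the harmonic mean of precision and recall. Adopt joint calling only if this ratio is below one for the variants you need. If you stitch callsets together by region or type, validate that product too.

Do run the check. The thresholds have a narrow evidence base, groups have had mixed results, and newer chemistries or different callers may behave differently.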